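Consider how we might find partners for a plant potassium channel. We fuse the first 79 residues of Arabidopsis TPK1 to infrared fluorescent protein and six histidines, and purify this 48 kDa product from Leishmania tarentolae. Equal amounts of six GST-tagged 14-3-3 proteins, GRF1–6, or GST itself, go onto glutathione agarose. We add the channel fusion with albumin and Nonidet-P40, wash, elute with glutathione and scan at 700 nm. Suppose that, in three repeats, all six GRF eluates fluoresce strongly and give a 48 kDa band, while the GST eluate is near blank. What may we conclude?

Your GST control shares the beads, GST, albumin, detergent and fluorescent fusion with the GRF samples. If the fusion simply stuck to agarose or GST, that could carry fluorescence into the eluate, but it would do so in the control too. Such background would have to supply most of a strong signal to mislead you, and you have measured it as nearly zero. Equal masses would even give the control more GST molecules. The 48 kDa band also shows that you recovered intact fusion, rather than a free fluorescent fragment.

One thing does not cancel: the GRFs themselves could bind the IFP–His portion, which GST alone would not reveal. That would require an unrelated tag to bind well enough to survive albumin, detergent and washing. It seems unlikely, because 14-3-3 proteins mainly recognise particular phosphorylated motifs in flexible regions, and the TPK1 N terminus contains such a motif around serine 42. Leishmania is a eukaryotic host that can plausibly phosphorylate it. Binding by all six is also unsurprising, since their binding grooves are highly conserved.

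You may conclude that the TPK1 N-terminal fusion binds GRF1–6 in vitro, most probably through its 79 channel residues, making all six candidate partners. This does not rank their affinities or show which meet the full channel in a plant. A serine 42 to alanine fusion would be a useful next step, since loss of binding would locate the site and formally exclude the tag.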